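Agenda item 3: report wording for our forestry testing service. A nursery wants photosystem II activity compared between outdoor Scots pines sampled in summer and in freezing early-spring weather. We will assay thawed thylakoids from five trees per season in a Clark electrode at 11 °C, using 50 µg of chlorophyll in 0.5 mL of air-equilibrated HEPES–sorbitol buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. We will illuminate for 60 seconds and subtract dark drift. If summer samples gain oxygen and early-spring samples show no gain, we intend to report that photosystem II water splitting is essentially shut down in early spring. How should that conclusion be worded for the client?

I need to be sure what a flat trace would mean. The electrode reports oxygen produced minus oxygen consumed, whereas the proposed sentence is about production alone. Pines do strongly downregulate photosystem II in cold, bright weather, so the conclusion is plausible, which makes it easy for me to accept too quickly.

Thawing can damage water splitting, but active summer samples would show that the procedure preserves activity, even if the seasons are not equally robust. The quinone and ferricyanide provide acceptors, so inactive carbon fixation is irrelevant. Eleven degrees slows both sets, and 50 µg of chlorophyll in half a millilitre should give an ample signal within a minute. Five trees per season is reasonable for so stark a contrast.

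What about consumption? Subtracting dark drift removes electrode uptake and other steady losses, but misses anything that starts with the light. Air-equilibrated buffer supplies plenty of oxygen for that. Conifers have flavodiiron proteins that reduce oxygen downstream of photosystem I, and stressed membranes can also consume it through superoxide formation and photo-oxidation. These routes could be strongest in freezing, sunny weather, exactly when my samples would look inactive. Electrons taken from water and returned to oxygen could give no net gain despite continued splitting.

Do the added acceptors rule that out? They should divert many electrons, and isolation may wash away some soluble components, but I cannot assume either effect is complete. Nothing in this assay measures the two flows separately.

I would write: "Early-spring thylakoids showed no detectable net oxygen evolution under our assay conditions, whereas summer thylakoids did. This is consistent with reduced photosystem II activity, but does not establish that water splitting has stopped, because light-driven oxygen consumption could mask production." I am confident in that wording; masking is a real risk, though unproven in these samples.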